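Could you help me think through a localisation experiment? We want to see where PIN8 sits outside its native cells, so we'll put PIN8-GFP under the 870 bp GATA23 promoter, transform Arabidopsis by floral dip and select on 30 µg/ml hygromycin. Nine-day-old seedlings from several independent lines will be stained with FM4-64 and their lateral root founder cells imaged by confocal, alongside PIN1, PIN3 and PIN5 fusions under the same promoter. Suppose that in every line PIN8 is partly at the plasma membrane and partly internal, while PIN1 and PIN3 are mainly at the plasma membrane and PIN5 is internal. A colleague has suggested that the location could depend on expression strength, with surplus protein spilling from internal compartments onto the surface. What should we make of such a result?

Let's follow a PIN8 molecule. GATA23 switches on in a pericycle cell around founder specification, and the protein is inserted into the ER. It can stay there or travel through the Golgi to the surface. If retention depends on a limited partner, surplus protein could escape, as your colleague suggests.

For that to explain our result, retention would have to be saturated even in the weakest line. Independent insertions usually differ in expression, so we would expect dim lines to be mostly internal and bright ones to gain surface signal. Instead, every line shows both pools. PIN5 also stays inside under the same promoter, which argues against general overload. A PIN8-specific retention system with very low capacity remains possible, but nothing here points to it, and overloaded membrane proteins commonly back up in the ER.

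Now we lift the seedling, stain it and mount it. Over the following minutes, FM4-64 labels accessible surfaces and starts entering endosomes, while our founder cell, lying beneath the endodermis, receives dye late and weakly. Its cytoplasm is thin, so cortical ER could pass for surface signal. We should therefore image promptly and score cells with a clear dye outline. Still, PIN5 experiences the same handling and optics and looks internal, while PIN1 and PIN3 remain at the surface. Those comparisons show that we can distinguish the locations and that handling has not broadly redistributed the proteins.

We should take the result as showing that PIN8-GFP occupies both the plasma membrane and internal compartments in founder cells, with trafficking that differs from the other three fusions. Spillover is an unlikely explanation, and we can address it by comparing surface fraction with brightness in the images already collected. The conclusion applies to these cells, which is what we set out to learn.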